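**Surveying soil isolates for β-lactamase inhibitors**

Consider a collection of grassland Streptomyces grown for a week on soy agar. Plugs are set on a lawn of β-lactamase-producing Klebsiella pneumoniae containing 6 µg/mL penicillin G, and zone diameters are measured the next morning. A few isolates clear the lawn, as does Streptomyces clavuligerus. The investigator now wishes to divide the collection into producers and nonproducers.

That division depends on the penicillin dose. A zone forms where enough antibiotic escapes hydrolysis to stop growth. At 6 µg/mL, a partly inhibited enzyme can probably keep pace, leaving weak producers invisible. With ten times as much penicillin, the same inhibition may be decisive. S. clavuligerus makes enough clavulanic acid to succeed either way and therefore gives no warning.

Each isolate should be examined at 0, 6 and 60 µg/mL. Supplement 100 mL portions of agar with 0, 10 or 100 µL of penicillin G at 60 mg/mL. The highest dose must support a confluent lawn, including around sterile plugs. If it does not, titrate downward.

| Zones appear at | Interpretation |
|---|---|
| 6 and 60 only | An inhibitor is likely. |
| 60 only | An inhibitor may be weak or scarce. |
| All doses | An antibiotic is present and may mask an inhibitor. |
| No dose | Nothing was detected under these conditions. |

Candidates require confirmation in a nitrocefin hydrolysis assay. The upper dose has only a slender evidence base, so check its sensitivity with a known weak producer where possible.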